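Streptomycin is put on leaves to stop chloroplasts from making the proteins that repair light damage. Yet it also slows clearance of a protective pigment, possibly because the clearing enzyme responds to stalled repair. That enzyme is made outside the chloroplast, so it seems safely out of reach.

Similarly, a chloride channel blocker should reduce chloride entry into neurons, but can raise internal chloride. It shifts the membrane voltage, which probably drives chloride through other routes. In both cases, the measurement includes a process that nobody meant to disturb.

Exercise

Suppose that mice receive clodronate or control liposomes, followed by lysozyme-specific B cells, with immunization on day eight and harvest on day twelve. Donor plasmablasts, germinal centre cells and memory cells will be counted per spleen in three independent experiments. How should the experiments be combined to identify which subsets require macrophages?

Solution

One agent is being used to define one cell type's contribution, so anything else it changes will enter the estimate in every repeat. Here the counterpart of pigment clearance or voltage is the size of the B cell pool. Clodronate can reduce it sharply, even at day twelve. If responders follow a threefold smaller pool, unaffected subsets look threefold impaired, and a fourfold defect looks twelvefold. The cause is unknown and findings vary between laboratories.

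First plot total B cells by treatment, and report this separately. If they fall, calculate 100 × donor subset events ÷ total B cell events for each mouse. Check that unimmunized recipients have similar donor frequencies under both treatments, and retain counts if their absolute donor numbers match instead. Then compare the log-transformed values, with experiment as a blocking factor.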